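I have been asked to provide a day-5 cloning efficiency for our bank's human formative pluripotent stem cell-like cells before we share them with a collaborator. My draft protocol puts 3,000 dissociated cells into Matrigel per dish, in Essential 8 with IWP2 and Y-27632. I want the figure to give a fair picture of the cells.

Colonies come only from cells that outlast seeding, and isolated cells in this gel and medium die even with Y-27632. My draft could make a good bank look bad.

I'll add 1% human serum albumin alongside 10 µM Y-27632 for all five days, which should give survival comparable to CloneR's. Not every lab sees the same result, so I'll check our line with triplicates containing and lacking albumin. I'll calculate 100 × colonies / 3,000 for each, and send the albumin figure with its recipe and the control beside it.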